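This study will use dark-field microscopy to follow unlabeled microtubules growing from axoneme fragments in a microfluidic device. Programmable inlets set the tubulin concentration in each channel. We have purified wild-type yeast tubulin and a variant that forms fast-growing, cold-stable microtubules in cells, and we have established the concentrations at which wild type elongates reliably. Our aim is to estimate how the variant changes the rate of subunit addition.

We will first step the pure variant from the wild-type range down to a tenth of it. Matched concentrations alone could miss its growth, because assembly-favoring tubulin may polymerize in solution there. Within each protein's usable range, we will fit velocity against concentration as v = kC − b, comparing slopes if the ranges are separate. If the variant never grows measurably, we will compare 1:1 mixtures with wild type at identical totals, verifying that the wild-type share alone gives no growth. Those rates will be attributed only to the mixture.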